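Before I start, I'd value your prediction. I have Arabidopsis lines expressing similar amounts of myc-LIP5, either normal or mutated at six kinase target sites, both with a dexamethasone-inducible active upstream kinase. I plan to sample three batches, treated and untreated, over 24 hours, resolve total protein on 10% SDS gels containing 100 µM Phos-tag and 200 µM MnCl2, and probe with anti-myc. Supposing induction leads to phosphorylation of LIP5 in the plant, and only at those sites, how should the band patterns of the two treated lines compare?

Manganese-bound Phos-tag in the gel transiently binds phosphate groups, so phosphorylated LIP5 migrates more slowly than the same protein without phosphate. Anti-myc detects both forms. Because the number and position of phosphates each affect retardation, six available sites could yield one shifted band, several bands or a smear, and the bands cannot simply be counted as sites.

A slower band could in principle reflect another modification or anomalous migration. To mislead here, however, it would have to appear after kinase induction and also depend on the six target residues. An intrinsic mobility difference caused by the substitutions would already be visible in the untreated mutant, while distortion from salts or chelators in the extracts should affect both lines similarly. A secondary modification triggered by phosphorylation remains possible, but would add bands to the normal line without reversing the comparison. This concern is therefore small, and collapse of the shifted bands after lambda phosphatase treatment would confirm their identity.

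Only part of the LIP5 pool may be phosphorylated at any moment, which could make the shift faint. That chiefly affects intensity, and sampling across 24 hours gives a good chance of capturing the response. Rapid denaturing extraction and an EDTA wash before transfer will help preserve and recover the shifted forms.

The treated normal line should show one or more slower myc-LIP5 bands that emerge or strengthen as the kinase accumulates, probably within several hours, usually above some remaining unshifted protein. The treated six-site mutant should lack these induced bands and resemble its own untreated control, with essentially one fast band. Any basal bands from phosphorylation elsewhere should remain unchanged. Given comparable kinase induction in both lines, this contrast would support induced phosphorylation that depends on one or more of the six sites.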